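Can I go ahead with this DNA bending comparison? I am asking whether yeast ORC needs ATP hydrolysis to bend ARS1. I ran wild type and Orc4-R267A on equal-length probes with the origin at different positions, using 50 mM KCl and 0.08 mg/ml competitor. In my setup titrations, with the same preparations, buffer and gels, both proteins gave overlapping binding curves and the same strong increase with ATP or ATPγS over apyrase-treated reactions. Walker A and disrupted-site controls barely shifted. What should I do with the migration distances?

The usual approach is to treat R267A as ORC that binds normally but cannot hydrolyse ATP, and its flaw is that normal binding depends on the assay. In a gel shift with 150 mM KCl and 0.3 mg/ml competitor, expect the mutant to lose ATP stimulation altogether. Under those conditions you would suppress hydrolysis by giving wild type ATPγS.

Your titrations already settle that concern. They cover the same proteins in the very buffer and gel system used for bending, and the mutant responds to nucleotide just as wild type does. Since whole curves overlap, saturation is not concealing weak binding. Go ahead with the mutant.

For each probe, divide the distance travelled by the single-ORC complex by the distance travelled by free DNA. Plot that relative mobility against the position of the origin. A bend slows a fragment most when it lies near the middle. If both proteins give the same dip across replicates, the apparent bend does not require hydrolysis. Report your buffer, and repeat the binding check if you ever raise the salt or competitor.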